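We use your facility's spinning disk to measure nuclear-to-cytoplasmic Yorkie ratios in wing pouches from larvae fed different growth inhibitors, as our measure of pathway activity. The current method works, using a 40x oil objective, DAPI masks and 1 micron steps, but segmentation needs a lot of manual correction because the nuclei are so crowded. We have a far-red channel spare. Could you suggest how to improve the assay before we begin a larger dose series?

Before scaling up, check that the ratio tracks activity for each inhibitor. In the wing pouch, TOR inhibition can make Yorkie more nuclear while its target binding and transcription fall, so a higher ratio could give you the wrong direction. Run fj-lacZ, a Yorkie-responsive diap1 enhancer reporter or target RNA measurements on sibling discs, since ex-lacZ alone can miss milder inhibition. Where they disagree with the ratio, use transcription as your activity measure.

For segmentation, I'd use the far-red channel for a nuclear lamin stain and sample more finely in z. Lamin outlines separate touching nuclei that DAPI merges. Try mouse anti-lamin Dm0 (DSHB ADL67.10) at around 1:50 to 1:100 with a cross-adsorbed Alexa Fluor 647 secondary, provided your Yorkie antibody is from another species. If cytoplasmic boundaries are the bigger problem, use that channel for Discs large instead.

Take 0.3 to 0.5 micron steps with a 60x or 63x objective and pixels of roughly 0.1 to 0.2 microns. Silicone or glycerol immersion, if available, holds up better at depth in glycerol mountant. With oil, use a mountant of closer refractive index. Mount with spacers and keep to a consistent depth, because pinhole crosstalk adds haze that pushes ratios toward one.

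Segment lamin plus DAPI with Cellpose, retraining on a few of your corrected images, including treated discs. Shrink each nuclear mask by a pixel or two and measure cytoplasm in a thin ring that excludes all neighboring nuclei. Subtract background before dividing. If 3D segmentation remains troublesome, use three well-separated planes and automatically reject ambiguous cells, since you don't need every nucleus. Inhibitors can also shrink cells and increase cytoplasmic contamination of the masks, so record nuclear size and both compartment intensities.

Pilot this on vehicle, one high dose and a warts knockdown positive control, comparing against your manual results. Add a Yorkie knockdown to confirm that the reporters can show a decrease. For the series, aim for about ten discs per dose in each of three independent feedings, with fixed acquisition settings and vehicle in every batch. Summarize per disc, and match developmental stage, since treated larvae will often be delayed.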